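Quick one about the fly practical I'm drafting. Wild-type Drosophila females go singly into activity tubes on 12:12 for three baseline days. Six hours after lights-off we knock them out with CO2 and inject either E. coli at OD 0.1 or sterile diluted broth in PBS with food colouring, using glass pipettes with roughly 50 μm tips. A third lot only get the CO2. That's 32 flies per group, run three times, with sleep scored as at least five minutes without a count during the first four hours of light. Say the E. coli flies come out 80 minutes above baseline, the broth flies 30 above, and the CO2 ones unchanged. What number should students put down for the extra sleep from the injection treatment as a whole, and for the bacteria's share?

Each group is first compared with its own baseline, and the groups then differ by what was added. The CO2 flies experience handling and anaesthesia, and change by zero minutes. The broth flies also receive a puncture, fluid and dye, and gain 30 minutes. The E. coli flies receive all of that plus bacteria, and gain 80 minutes.

One concern is that a beam counter scores any prolonged stillness as sleep, so injured or dying flies could inflate the result. A dead fly would score all 240 minutes, and from an illustrative baseline of 80 minutes, roughly a third of the infected group would have to die to create the 50-minute difference. That is implausible within ten hours of a modest dose of ordinary laboratory E. coli, which wild-type flies handle well. Checking for activity later that day will identify the occasional casualty. Lingering anaesthesia is also unconvincing, since scoring begins six hours after injection and the CO2 group is unchanged.

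A second concern is that the broth injection is not inert, because wounding itself triggers stress and immune responses. That makes it the appropriate control for the bacteria, since both injected groups receive the same wound. It would only mislead if used as the reference for the whole treatment, where it would remove part of the effect being counted. Wounding and infection may interact, so the difference represents the effect of adding bacteria to an injection, which is the relevant quantity here.

Students should put down 80 minutes for the E. coli injection treatment as a whole (80 minus 0) and 50 minutes for the bacteria's share (80 minus 30). The remaining 30 minutes belong to the puncture and vehicle. All three figures refer to extra sleep during the first four hours of light.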